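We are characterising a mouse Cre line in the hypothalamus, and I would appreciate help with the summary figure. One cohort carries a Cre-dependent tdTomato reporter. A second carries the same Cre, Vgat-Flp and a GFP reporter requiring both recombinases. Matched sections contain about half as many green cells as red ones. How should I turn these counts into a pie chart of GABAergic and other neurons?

Your cohorts use different reporters, so the green population may include neurons that tdTomato would never mark. That would enlarge the GABAergic slice and shrink the other, even though the green count is lower. Whether this happens in your line is untested.

Run Vgat in situ hybridisation on the tdTomato sections. For each mouse, divide Vgat-positive red neurons by all red neurons, and draw the chart from those fractions. Meanwhile, show each cohort's count with its genotype, spread and sample size, without a ratio or difference.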